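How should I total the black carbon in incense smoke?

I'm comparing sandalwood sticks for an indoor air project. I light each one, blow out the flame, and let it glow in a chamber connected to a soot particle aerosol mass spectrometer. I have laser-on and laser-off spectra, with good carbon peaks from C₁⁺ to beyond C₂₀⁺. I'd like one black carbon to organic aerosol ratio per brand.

Most people would subtract the laser-off spectrum and total the remaining clusters. With smoldering material, that can overshoot about tenfold. The laser probably turns organics into char, whose ions survive the subtraction. C₅⁺ is the worst offender.

Keep just C₁⁺, C₂⁺, C₃⁺ and C₄⁺. Divide their summed nitrate-equivalent mass by collection efficiency and by a relative ionization efficiency derived from the same four peaks. Then divide by your laser-on organics. The cutoff comes from limited work on other fuels, so verify it for incense with thermal-optical carbon analysis.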